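Can treating two things identically be unfair? Neuroscientists comparing real and simulated navigation cells must choose which moments to analyse. Keep the most active, and the recordings show the clearer pattern. Choose randomly, and simple simulations win, probably because their bursts are just noise.

Any shared setting can pick the winner in this way, if it suits one contestant better than the other.

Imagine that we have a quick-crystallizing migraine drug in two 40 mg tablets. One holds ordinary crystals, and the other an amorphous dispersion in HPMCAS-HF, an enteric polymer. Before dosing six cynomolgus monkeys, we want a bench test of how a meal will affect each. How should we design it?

The setting to watch here is acidity. Standard fed-state fluid, FeSSIF-V2, has a pH of 5.8, while the fed monkey intestine reportedly ranges from about 5 to 6. Using only the standard would show the polymer near its best, and could promise fast relief that never comes.

Such a dispersion can release well at 5.8 but hardly beat crystals at 5.0–5.5, probably because the drug crystallizes within undissolved polymer. So test both tablets at pH 5.0, 5.5, 5.8 and 6.0, with fasted-state fluid for comparison. Stir at 75 rpm for five hours, then X-ray the leftovers. Poor release and new crystals in the more acidic fluids warn that food may lower blood levels and postpone their peak by many hours.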